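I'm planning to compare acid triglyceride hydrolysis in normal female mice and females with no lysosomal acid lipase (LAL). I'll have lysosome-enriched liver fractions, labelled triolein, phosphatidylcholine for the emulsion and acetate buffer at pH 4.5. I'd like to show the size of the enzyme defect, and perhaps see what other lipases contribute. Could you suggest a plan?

The counts in this assay come from every acid lipase that attacks the droplets, and the emulsifier affects which enzyme is favoured. On phosphatidylcholine alone, your knockout fractions can give nearly normal totals.

To show the defect, include negatively charged phosphatidylinositol, which favours LAL. Sonicate 300 µM triolein with 45 µM total phospholipid, using three moles of phosphatidylcholine per mole of phosphatidylinositol, and compare genotypes on that.

Plain phosphatidylcholine suits your second question, but LAL still supplies much of its wild-type signal. Run vehicle beside 20 µM Lalistat 2, and estimate the other lipases from the activity that survives inhibition.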